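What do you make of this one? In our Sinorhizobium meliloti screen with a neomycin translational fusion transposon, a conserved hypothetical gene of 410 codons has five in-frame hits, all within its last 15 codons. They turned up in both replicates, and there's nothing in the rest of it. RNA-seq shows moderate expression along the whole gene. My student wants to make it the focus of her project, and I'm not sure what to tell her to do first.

I'd have her first check whether the gap comes from the reporter. The gene looks translated, but this pattern alone doesn't make it essential. In-frame fusions can fail selection across a gene's interior, leaving hits only at the extreme ends, even in nonessential genes. That can happen with kanamycin fusions in E. coli, but results vary between labs and systems, so she needs to check yours.

The quickest test is to look at insertions recovered without fusion selection, using your unselected library if you have one, or published S. meliloti Tn-seq data. She should also plot the fraction of input in-frame sites surviving selection against relative position in known nonessential genes, using narrow bins at the ends. If those have empty interiors too, her pattern says little about this gene. There are three main possibilities:

- If earlier fusions are inactive, ordinary insertions will appear throughout. Besides general end bias, consider export: neomycin phosphotransferase must fold in the cytoplasm, so a mostly periplasmic protein with a cytoplasmic tail could give your pattern. SignalP and DeepTMHMM will help her check.
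- If the gene is essential, or needed for good growth on your medium, its body will be depleted without fusion selection too, while nonessential neighbours are well covered. Insertions in the last few codons survive because they leave a working protein. Check that it has enough potential insertion sites, especially if you used mariner, since TA sites are scarce in this GC-rich genome.
- If the hits really report on another gene, she should find an overlapping reading frame or a downstream start near the junctions. This is less likely with all five in frame, but confirming their strand and frame takes minutes.

If it still looks essential, I'd attempt an in-frame deletion with a sacB vector such as pK18mobsacB, with and without a complementing plasmid, and screen about 50 sucrose-resistant colonies from each by PCR. Getting deletions only with the plasmid is good evidence, and also addresses polarity on an essential downstream gene. She should keep the plates for a week or more and pick small colonies too, so she doesn't miss a slow-growing mutant.

Meanwhile, she can run Foldseek on the AlphaFold model and look for conserved neighbouring genes. If essentiality holds, she has a good project, starting with an inducible depletion strain and microscopy.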